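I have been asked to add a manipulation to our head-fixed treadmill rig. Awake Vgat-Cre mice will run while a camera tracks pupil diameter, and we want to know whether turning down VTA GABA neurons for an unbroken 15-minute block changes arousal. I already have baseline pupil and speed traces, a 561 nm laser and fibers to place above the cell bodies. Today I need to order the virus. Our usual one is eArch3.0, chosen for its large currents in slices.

Lasting suppression depends on how the cell and circuit respond to prolonged ion pumping, which slice currents may not predict. In these neurons, Arch's effect can fade within a minute, so an unchanged pupil could mislead me. I will order Cre-dependent eNpHR3.0, which can hold for 30 minutes at about 10 mW. Labs report mixed results, so I will first record with an optrode for the whole block. At matched running speeds, I will calculate 100 × light-on rate / light-off rate, binning by seconds for the first minute and minutes thereafter. A climb toward 100% means escape.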